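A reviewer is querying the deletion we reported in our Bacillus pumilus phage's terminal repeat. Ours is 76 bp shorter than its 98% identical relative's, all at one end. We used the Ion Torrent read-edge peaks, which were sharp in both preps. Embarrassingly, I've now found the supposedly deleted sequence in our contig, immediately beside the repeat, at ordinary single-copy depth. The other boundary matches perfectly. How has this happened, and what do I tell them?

Most likely the repeat boundary was miscalled, and there is no deletion. Read-edge peaks mark where library reads begin, and a sharp Ion Torrent peak can sit this far inside one end even when the other is exact. The cause is uncertain, but fragmentation bias, poor amplification or trimming could lose the terminal bases. Those 76 bases would then be covered only by the other repeat copy, giving single-copy depth. Preps made the same way can share that bias, so their agreement doesn't confirm the boundary.

The less likely alternative is that your phage really cuts at a different position, leaving that sequence outside its repeat. Check for soft-clipped reads at the peak, then settle it by Sanger sequencing unamplified virion DNA, using an outward primer inside the repeat about 200 bases from each boundary. The signal should roughly halve at the true end, often with an extra A. A drop 76 bases beyond your disputed boundary means the repeats match in extent. If the trace is ambiguous, ligate an adapter to intact DNA, then amplify and sequence the junction.

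If confirmed, write: "We thank the reviewer for raising this. The apparent deletion resulted from a boundary misassigned from read-start data. Direct sequencing places the terminus 76 bp further out, and we have withdrawn the claim." Correct the genome length and GenBank record too. If your original boundary holds, describe it as a shifted terminus. If you can't run Sanger, still withdraw the deletion, and report the ends as approximate and the repeat length as a likely minimum.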